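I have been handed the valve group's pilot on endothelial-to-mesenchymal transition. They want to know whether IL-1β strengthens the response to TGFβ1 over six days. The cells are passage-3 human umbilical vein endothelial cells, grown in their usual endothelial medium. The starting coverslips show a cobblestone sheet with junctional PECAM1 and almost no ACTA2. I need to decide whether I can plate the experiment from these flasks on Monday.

Is there reason to distrust the starting stain? There would be with hiPSC-derived valve cells specified using BMP4 and TGFβ1 alongside VEGF. Those can look clean and later go mesenchymal by themselves, though reports conflict and each lab needs to check. Mine are primary vein cells that never underwent that specification, so there is nothing to rederive.

I will accept the flasks and plate vehicle, IL-1β, TGFβ1 and combination wells in one base medium. After six days I will score PECAM1 and ACTA2 in all four groups, checking against time-matched vehicle wells as usual.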